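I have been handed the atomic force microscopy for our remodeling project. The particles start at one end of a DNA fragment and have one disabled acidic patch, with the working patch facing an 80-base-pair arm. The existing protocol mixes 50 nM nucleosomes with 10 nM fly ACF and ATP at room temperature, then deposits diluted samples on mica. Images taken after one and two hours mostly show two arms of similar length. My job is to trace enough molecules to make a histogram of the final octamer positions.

Before tracing anything, I need to know that these particles have stopped moving. ACF pushes an octamer toward its working patch, so ours should cross the middle and continue toward the opposite end. Equal arms are what I would see partway through, and more tracing would only describe that intermediate more precisely.

ACF works as a pair, so the fraction of nucleosomes carrying one is at most enzyme/(2 × nucleosomes), or 10/100 here. Sliding should also slow as the arm ahead shrinks. The remaining journey could take overnight to days, making one and two hours look alike.

My effort therefore goes first into time and enzyme concentration.

1. I will stop and deposit aliquots at 0, 1, 4, 16 and 60 minutes, then at 4, 17, 48 and 90 hours.
2. I will run a second tube with 125 nM ACF, adding 15- and 30-second samples, to see the likely destination sooner. If the tubes disagree, I will first suspect that the low-enzyme one is unfinished.
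3. I will include symmetric wild-type particles, which should center, and keep a no-ATP tube for all 90 hours to reveal spontaneous drift or decay.
4. I will score centered particles, end particles and bare DNA as fractions of all molecules. Bare DNA and hexasomes that depend on ATP may be real products of sliding off the end.
5. If movement stalls, I will give one aliquot fresh ATP and another fresh ACF to test for exhaustion.
6. I will confirm positions by histone-DNA cross-linking, since my unlabeled DNA ends look identical.

I will label the histogram final only if late samples, such as 17 and 90 hours, agree and resemble the high-enzyme result. Otherwise I will report the direction alone. The multi-day estimate rests on qualitative gels, so my first run must check it before I trim the schedule.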